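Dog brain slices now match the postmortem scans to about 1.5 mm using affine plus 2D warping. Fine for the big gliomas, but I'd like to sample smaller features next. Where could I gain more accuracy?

Your biggest gain is probably through-plane, since 2D warping cannot correct a tilted or bowed slice. First check 10 to 20 landmarks per brain that weren't used in fitting, locating them in the full MRI volume. Landmarks in neighboring planes indicate a slice position or curvature problem, while offsets within the plane point to the photographs or warp.

I'd work in this order:

1. Fit each slice's position and tilt in 3D, resample the MRI along that plane, then repeat the 2D warp. Finish by optimizing in-plane and through-plane displacements together at sparse control points, with depth limits comfortably beyond your landmark offsets. If those offsets jump at the midline, the hemispheres may have slid during cutting, so try fitting each with its own 3D mask and blending the transforms.
2. Add internal landmarks near each target, such as vessels and ventricular corners, because outlines constrain deep tissue poorly.
3. For new brains, embed in 3 to 4% agarose and cut 3 to 4 mm slices in a guide. A mold printed from the MRI is better when you need a particular plane.
4. Scan after fixation, shortly before cutting, at about 0.3 to 0.5 mm isotropic with distortion correction.
5. Photograph both faces, blotted dry, with the camera square and a ruler at tissue height.

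Around 1 mm or somewhat better is a reasonable goal. For features under about 2 mm, take an 8 to 10 mm block, rescan it, and cut step sections every 100 to 200 µm around the measured depth. Notch one corner first to preserve orientation.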